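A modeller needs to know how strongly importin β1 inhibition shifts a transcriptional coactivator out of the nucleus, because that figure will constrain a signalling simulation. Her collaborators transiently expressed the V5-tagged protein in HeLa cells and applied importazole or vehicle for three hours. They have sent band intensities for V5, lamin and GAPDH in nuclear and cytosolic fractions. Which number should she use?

Each band reflects both how much protein exists and where it sits. Let T be the total and f the nuclear share. Nuclear V5 over lamin is N = aTf, and cytosolic V5 over GAPDH is C = bT(1 − f), where a and b are measurement constants.

Importazole changes f to f′. It can also reduce transiently expressed protein within hours, changing T to gT. Therefore:

N_drug / N_vehicle = g × f′/f

C_drug / C_vehicle = g × (1 − f′)/(1 − f)

When g is below one, the nuclear ratio overstates the shift, and cytosolic signal can fall despite blocked import. Dividing the first equation by the second removes g:

R = [f′/(1 − f′)] / [f/(1 − f)]

She should fit the simulated fold change in nuclear-to-cytosolic ratio to R, using at least three independent experiments with pure fractions.

She also needs a non-nuclear V5 control with the same promoter and treatments. Its cytosolic ratio estimates g, and its nuclear signal defines the background near which R fails. R reproducibly below one indicates impaired import if that control shows no similar nuclear loss.

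Because the decline is not universal and g may differ between proteins, she should request whole-lysate measurements for both constructs.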